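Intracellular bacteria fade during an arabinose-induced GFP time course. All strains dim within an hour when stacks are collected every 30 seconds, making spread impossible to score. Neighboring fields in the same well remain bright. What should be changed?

Reduce the light dose, starting with the imaging interval. Bright neighboring fields point to photobleaching, since failed induction would affect the whole well.

1. Collect stacks every 5 to 10 minutes. This cuts exposure 10- to 20-fold and is usually enough to follow spread. If you need to track individual bacteria, use short bursts of fast imaging.
2. Lower the excitation to about a quarter of its current level, compensating with gain or 2 × 2 binning.
3. Take fewer slices. Three to five planes, 1 to 2 µm apart, usually suffice for flat cells.
4. Focus with transmitted light or hardware autofocus, and check that excitation is off between exposures.

Test the new settings on a fresh field for an hour, then compare it with one imaged only at the start and end. Brightness, bacterial growth and host cell shape should all match, since light that bleaches GFP can also slow the infection.

If fading persists, switch to a low-background imaging medium so you can lower the excitation further, and use a spinning disk if you are currently on a point scanner. Keep arabinose present throughout so that GFP is replenished. As a fallback, score spread in fresh fields or parallel fixed wells at each time point.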